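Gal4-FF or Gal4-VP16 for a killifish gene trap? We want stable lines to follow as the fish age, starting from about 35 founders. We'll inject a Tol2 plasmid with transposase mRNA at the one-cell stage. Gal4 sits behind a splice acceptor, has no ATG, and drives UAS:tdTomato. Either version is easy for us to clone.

Best answer: Insertions hopping about in ageing fish needn't worry you, since transposase supplied as mRNA soon disappears.

What matters is that each trapped gene rations your activator and adds a piece of its own protein to it. With so little to work with, a low-potency activator probably can't raise a signal above background.

In zebrafish, this design with Gal4-FF can give an empty screen. I'd suspect the same in killifish, where you might throw out useful carriers as negatives and decide that trapping doesn't work.

Make Gal4-VP16 your default. Zebrafish lines with bright fusions show no overt toxicity, though that doesn't establish lifelong safety in your species. If Gal4-FF still appeals, let injected embryos decide before you rear founders. Try about 25 pg each of plasmid and mRNA, run the two activators side by side with no-transposase controls, and image stage-matched embryos without changing settings. Treat a dimmer Gal4-FF group as a failed design, and rear the brightest 20–30% of the healthy Gal4-VP16 group.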